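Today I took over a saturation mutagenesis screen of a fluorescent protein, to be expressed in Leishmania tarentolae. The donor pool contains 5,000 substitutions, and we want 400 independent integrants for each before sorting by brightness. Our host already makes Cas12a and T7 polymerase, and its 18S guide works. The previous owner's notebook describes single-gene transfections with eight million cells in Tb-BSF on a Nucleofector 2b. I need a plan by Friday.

My target is two million integrants. If this species behaves like L. mexicana, the notebook recipe gives about 5,000 per pulse, so copying it means some 400 pulses.

Cas12a alone will not get me there. The rate of about one in 70–100 also requires the Lonza Basic Parasite Nucleofector kit, which outperforms Tb-BSF around twentyfold. I will adopt its reagent, cuvette and volume as a set, because nobody has told me which of them matters.

Each cuvette gets 10⁸ washed cells in 100 µL of reagent and 20 µL of heat-sterilized DNA, comprising 10 µg of linearized donor and 10 µg of crRNA template. After a single X-001 pulse, the cells go into 20–50 mL, with donor selection from six hours and Cas12a selection throughout.

On paper two cuvettes will do, and I will order at least four. However, I am borrowing one laboratory's estimate from another species. I will dilute a pilot into selective wells before it expands, calculate efficiency as −ln(empty fraction) ÷ cells per well, and set cuvettes to 2×10⁶ ÷ (10⁸ × efficiency).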